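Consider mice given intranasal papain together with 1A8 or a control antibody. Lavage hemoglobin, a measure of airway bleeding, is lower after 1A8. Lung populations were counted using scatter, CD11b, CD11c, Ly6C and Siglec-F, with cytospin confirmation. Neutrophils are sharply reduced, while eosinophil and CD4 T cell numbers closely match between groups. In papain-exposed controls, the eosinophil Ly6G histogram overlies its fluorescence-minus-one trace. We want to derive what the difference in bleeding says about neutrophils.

A hasty attribution would charge neutrophils with the work of any eosinophils lost beside them. That error arises in type 2-inflamed lungs when eosinophils acquire Ly6G and become targets for 1A8.

To see whether it enters here, define each population's fractional loss from absolute numbers as L = 1 − treated count / control count. As a simple additive illustration, write the reduction in bleeding as

D = a × L(neutrophils) + b × L(eosinophils),

where a and b represent each population's contribution.

When both losses are substantial, one equation holds two unknowns. An eosinophil-directed treatment such as anti-CCR3 is then needed to supply information about b.

Here, eosinophils from inflamed lungs show no detectable Ly6G, and their numbers are unchanged. Thus L(eosinophils) is approximately zero, leaving

D ≈ a × L(neutrophils).

The usual reading follows without a second depletion. Estimate the hemoglobin difference and its uncertainty, report neutrophil depletion as 100 × L percent, and conclude that the data support a neutrophil contribution to papain-induced bleeding.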